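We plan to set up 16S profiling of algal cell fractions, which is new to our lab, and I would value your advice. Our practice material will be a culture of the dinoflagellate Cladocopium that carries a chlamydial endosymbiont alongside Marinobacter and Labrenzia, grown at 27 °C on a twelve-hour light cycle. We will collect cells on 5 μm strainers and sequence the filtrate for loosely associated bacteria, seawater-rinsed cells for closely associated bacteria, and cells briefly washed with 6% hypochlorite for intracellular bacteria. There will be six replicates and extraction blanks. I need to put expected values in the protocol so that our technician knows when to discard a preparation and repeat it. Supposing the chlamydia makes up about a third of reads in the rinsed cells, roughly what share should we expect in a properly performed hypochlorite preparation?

It is tempting to expect nearly all chlamydial reads, since bleach should remove the surface bacteria and spare the endosymbiont. But a share depends on what remains of everything, so we should test the assumptions behind that.

Suppose we start with one part chlamydial DNA and two parts other bacterial DNA. If we keep all the former and 5% of the latter, we get 1/(1 + 0.1), or about 91%. Those retentions are only illustrative, and nothing we know fixes either.

Are the other bacteria all outside? Marinobacter and Labrenzia can live freely, but that does not exclude some being inside the algae or sheltered by their walls. Is all the chlamydia protected? Chlamydiae have an extracellular infectious stage, so some reads in rinsed cells could come from attached particles. There is also a risk that 6% hypochlorite penetrates cells and damages internal DNA. If we keep a tenth of the chlamydial DNA and half the rest, we get 0.1/(0.1 + 1), or about 9%, with the technician following every step correctly.

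Our blanks will reveal reagent contamination, and six replicates will expose erratic handling. Using the same primers keeps amplification bias comparable between fractions. None of these tells us where the bacteria sit or how far the bleach reaches, so discarding low shares could mean rejecting good preparations until we obtain the answer we assumed.

We should therefore put no expected chlamydial share in the protocol yet. I expect it to remain detectable, with only moderate confidence, and it could fall well below a third as well as rise above it. I am confident that the rinsed value cannot supply a cutoff. We should let the first six replicates establish a provisional range, and repeat preparations only for handling errors or failed controls.

I would add two checks: a known bacterium, absent from the culture, spiked onto a parallel aliquot to confirm removal of external DNA, and 16S qPCR to confirm that the remaining template clearly exceeds the blanks.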